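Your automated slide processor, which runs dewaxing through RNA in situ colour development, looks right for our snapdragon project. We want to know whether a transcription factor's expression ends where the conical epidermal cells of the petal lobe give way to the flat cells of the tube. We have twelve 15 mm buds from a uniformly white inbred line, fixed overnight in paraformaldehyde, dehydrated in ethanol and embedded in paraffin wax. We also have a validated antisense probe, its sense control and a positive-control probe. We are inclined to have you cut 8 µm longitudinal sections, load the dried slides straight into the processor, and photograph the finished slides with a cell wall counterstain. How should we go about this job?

The comparison needs the stain and the cell shapes to be readable in the same section, so will the boundary survive processing? Ethanol and dewaxing solvents remove pigments, but this line is uniformly white and the landmark is cell shape. Cellulose walls survive those solvents and the protease step, and the counterstain will outline them. By 15 mm, I would expect the lobe cells to be forming recognizable cones, even if they have not reached full height.

Could sectioning make conical cells look flat? A cut through the edge of a cone can miss its tip. However, 8 µm is less than a cell's width, so neighbouring cells and successive sections will show the tips. Longitudinal cuts place tube and lobe along one continuous epidermis, and twelve buds leave room for a few oblique ones. A stray flat profile would not resemble a sustained transition.

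What about a false edge in the expression? Large, vacuolated tube cells have less cytoplasm per area of section, and uneven fixation could reduce RNA locally. Either could make staining fade near the junction. But both would also affect the positive-control probe, so a control that remains clear in the tube where the antisense signal stops would argue against them. Conversely, if cone walls trapped probe or colour product, the sense control would show the same pattern.

Is anything missing between drying the slides and loading them? Wax must be removed before aqueous reagents can reach the RNA, and the processor starts with that step. The tissue is already fixed and embedded appropriately, and the probe is validated, so there is nothing that needs doing or recording first.

I am fairly confident that the job will work as proposed. We should cut the 8 µm longitudinal sections, load the dried slides straight into the processor with your three probes, and photograph them with the wall counterstain, reading where expression ends against where the cones give way to flat cells.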